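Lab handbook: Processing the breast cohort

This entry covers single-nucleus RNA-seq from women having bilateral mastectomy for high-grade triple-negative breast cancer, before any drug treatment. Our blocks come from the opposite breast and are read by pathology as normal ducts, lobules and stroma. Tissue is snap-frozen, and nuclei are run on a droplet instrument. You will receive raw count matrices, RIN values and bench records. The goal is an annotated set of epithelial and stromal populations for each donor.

Use the standard strict filter for this cohort. A loose mitochondrial ceiling of around 50% is intended for tissue that was dying in the body, such as a necrotic carcinoma, where mitochondria-rich nuclei may include many of the cancer cells. Although these donors have cancer, the sequenced blocks are normal tissue from the other breast, so that reason does not apply.

1. Look up the RIN and favor blocks scoring at least 7. Degraded RNA makes every later judgment less reliable.
2. Run ambient RNA correction and doublet removal on each library. Free transcripts and shared droplets can both mimic cells of mixed identity.
3. Begin with minimums of 500 UMIs and 300 genes, then tune them against the histograms. Very sparse profiles cannot be assigned confidently, but sequencing depth varies between libraries.
4. Score each nucleus as 100 × mitochondrial UMIs / total UMIs, and remove those over about 5%. Nuclei contain no mitochondria, so an excess in healthy tissue usually indicates attached cytoplasm or handling damage.
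5. Log how many nuclei each donor loses. If one library loses far more than the rest, check the bench record for thawing or incomplete lysis and repeat the isolation if needed. Relaxing the limit would only admit a poor preparation.
6. Apply SCTransform, cluster, and view the data by donor and run before considering integration. Automatic correction can flatten real differences between women.
7. Name clusters using luminal, basal, fibroblast, adipocyte, vascular and immune markers. Delete groups with few genes and no coherent identity, because they would distort the population counts.
8. Save the thresholds and pathology report with the annotated data, so the next user can see why these settings were chosen. Reassess them if the project later adds blocks from the tumors themselves.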